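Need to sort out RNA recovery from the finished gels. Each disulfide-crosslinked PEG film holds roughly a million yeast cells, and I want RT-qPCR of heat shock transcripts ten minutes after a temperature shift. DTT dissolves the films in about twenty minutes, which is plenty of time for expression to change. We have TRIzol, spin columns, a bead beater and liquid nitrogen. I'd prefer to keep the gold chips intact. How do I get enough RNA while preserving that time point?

Skip the DTT incubation and freeze the films at ten minutes, then break up gel and yeast together in TRIzol. The gel needn't dissolve for the RNA to come out.

Just before the time point, wick off the medium and push the film off with a soft plastic scraper, keeping the chip at the shift temperature. Transfer it to a cryogenic-rated screw-cap bead tube and plunge that into liquid nitrogen at ten minutes. Practise on spare films until this takes under 20 seconds. The chip avoids both freezing and beating, and samples can wait at −80 °C.

Add 1 mL TRIzol and about 200 µL of 0.5 mm glass or zirconia beads to the still-frozen film. Beat for four 45 second rounds with a minute on ice between them, since TRIzol alone opens yeast poorly. Spin out the debris, add 200 µL chloroform to the supernatant, shake, and centrifuge at 12,000 g for 15 minutes at 4 °C. Mix the aqueous phase with ethanol as your kit specifies, treat with DNase on the column, and elute in 15 to 30 µL.

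A million yeast should yield a few hundred nanograms, enough for several targets using 50 to 100 ng per reverse transcription. Quantify by fluorescence, as absorbance is unreliable at low concentrations. First compare a spare film with the same number of free cells. If both yield poorly, beat longer. If only the film does, grind it frozen or pool two or three.

If the films won't scrape cleanly, plunge the chip into methanol at about −40 °C to stop transcription, testing a spare for damage first. Then scrape at leisure while keeping it cold, pellet the fragments and extract as above.

Process unshifted films identically to reveal any handling response, and include no-RT controls because most yeast genes lack introns. TAF10 and ALG9 are good reference candidates in S. cerevisiae, provided they hold steady across your shift.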